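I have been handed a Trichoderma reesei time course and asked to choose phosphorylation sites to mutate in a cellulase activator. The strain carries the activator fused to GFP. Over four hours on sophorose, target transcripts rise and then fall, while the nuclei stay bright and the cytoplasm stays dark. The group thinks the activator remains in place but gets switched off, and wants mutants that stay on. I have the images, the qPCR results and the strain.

These images arise from whatever GFP is still folded, attached or not. GFP resists proteolysis, so it can outlast the activator. Free GFP also seems to cross nuclear pores poorly in this fungus, so dark cytoplasm cannot reassure me. The transcripts might be falling simply because the activator is disappearing, which would change which mutants I need.

Before choosing sites, I will repeat the course, freezing biomass immediately after each imaging session and extracting cold with protease inhibitors. I need an anti-GFP Western blot, about 20 µg per lane, covering everything from the fusion down to free GFP at 27 kDa. An untagged strain will identify background, a light GFP-only load will mark free GFP, and a stable fusion will help expose breakdown during extraction.

From unsaturated bands, I will track the loading-normalized full-length signal and its share of all GFP-specific signal. If both hold up, inactivation is worth pursuing. If full-length protein falls, I should investigate turnover first. Degradation inside nuclei is only inferred, so nuclear amounts will need blots of nuclear fractions.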